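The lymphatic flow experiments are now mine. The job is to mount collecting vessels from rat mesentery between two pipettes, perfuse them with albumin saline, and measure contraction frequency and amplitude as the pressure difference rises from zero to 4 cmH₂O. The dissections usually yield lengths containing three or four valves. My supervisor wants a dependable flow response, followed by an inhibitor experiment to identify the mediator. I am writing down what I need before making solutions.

My first decision is length. Vessels this long will probably keep pumping unchanged in plain albumin saline, however carefully I dissect them. The likely reason is that their resistance keeps shear too low to release much nitric oxide. Even a normal acetylcholine response would not guarantee a response to flow.

Where length is unimportant, I will trim to two valves, since most such segments slow without help. Where I need the whole length, I will add 1 mM L-arginine to the 0.5% albumin saline filling the lines and lumen. Frequency and amplitude should then drop in most vessels, and I will describe this as an enhanced response.

I must keep the inhibitor experiment apart. Arginine competes with L-NAME, so inhibition that survives both would not exclude nitric oxide. Raising L-NAME to 1 mM would itself weaken contractions. I will use fresh, unsupplemented two-valve segments, testing flow before and after 100 µM in the bath for 20–30 minutes.

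These expectations rest on little evidence, so I will try both preparations on our pipettes first.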